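No band at the predicted size, so no protein: with claudin-23, that quick reading of an antibody blot can be wrong. In colon cells this junction protein can appear several times larger, probably in detergent-resistant assemblies, and anyone inspecting only the expected position misses it.

Likewise, a maize mutation that restores pollen fertility may be dismissed because one fertile descendant lacks it, although that plant may carry a new restorer of its own. Both judgements enforce an expectation that true cases need not meet.

**Exercise**

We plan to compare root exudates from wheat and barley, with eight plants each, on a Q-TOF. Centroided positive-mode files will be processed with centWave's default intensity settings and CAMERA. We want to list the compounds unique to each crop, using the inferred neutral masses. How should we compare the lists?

**Solution**

The comparison treats failure to pass a filter as absence, which misclassifies whatever is real but falls outside the rule. The narrow blot window corresponds to centWave's demand for three scans at intensity 100. CAMERA adds an all-or-nothing condition, as in maize: without a second ion, there is no mass. A shared compound could therefore look unique to wheat merely because its barley adduct is weaker.

The default prefilter can remove most companions from centroided TripleTOF data while keeping most protonated ions. On this instrument that is a suspicion to test first. Spike both exudates with standards, list their companions from raw spectra, and compare `prefilter = c(0, 0)` with the default. Avoid strict peak-shape grouping, and use settings that retain those companions in both crops. Before calling any mass unique, look for its lone protonated ion in the other crop.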